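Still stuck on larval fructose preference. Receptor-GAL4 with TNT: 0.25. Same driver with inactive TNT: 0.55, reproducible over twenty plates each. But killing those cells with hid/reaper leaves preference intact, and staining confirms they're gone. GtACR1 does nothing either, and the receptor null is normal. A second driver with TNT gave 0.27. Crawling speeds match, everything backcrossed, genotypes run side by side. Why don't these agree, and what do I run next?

My best bet is that the UAS-TNT line lowers preference by itself, possibly through leaky expression or its insertion site. It is common to both positive results, while ablation, GtACR1 and the null all suggest these cells and their receptor are dispensable. Inactive TNT doesn't control for leaky toxin, backcrossing won't remove an insertion effect, and normal crawling doesn't exclude a sensory defect.

1. Run UAS-TNT crossed to your background strain, without GAL4, beside the equivalent inactive TNT cross and your original pair, twenty plates each. If active TNT alone scores near 0.25 while inactive alone is normal, the line explains your defect. You can then confirm with Kir2.1 or an independent TNT insertion. To keep using this line, first look for a fructose concentration at which all three controls show a strong, similar preference. Silenced larvae must then fall below both active TNT alone and the driver with inactive TNT.
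2. If TNT alone is normal, suspect other cells shared by both drivers, where weak or early expression suffices for the toxin but not for killing. Look with a strong reporter and lineage labeling, then use temperature-sensitive GAL80 to restrict TNT to the day before testing. Losing the defect would suggest a developmental effect.
3. If expression really is confined to your cells, compensation after ablation combined with ineffective GtACR1 becomes plausible. Check retinal feeding and green light delivery by confirming paralysis with a motor neuron driver, then try acute block with temperature-sensitive Shibire at about 32 °C, with equally warmed controls.

Hold off on building new stocks until the first cross is scored, which should take about a week.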